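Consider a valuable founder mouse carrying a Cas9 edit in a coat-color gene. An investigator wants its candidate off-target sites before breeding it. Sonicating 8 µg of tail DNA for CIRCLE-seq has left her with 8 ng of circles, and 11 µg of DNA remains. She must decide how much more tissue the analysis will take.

She may need none. Simple proportion suggests 250 µg per reaction, but it assumes that recovery is constant. Substituting enzymatic fragmentation for sonication can bring the requirement down to a few micrograms. Because this benefit is sparsely documented, she should test it by digesting about 3.5 µg of EDTA-free DNA to 300 bp and circularizing it normally. Recovery equals circle mass divided by input mass, and required input equals 250 ng times the number of reactions, including controls, divided by recovery. Only a requirement beyond her supply warrants another biopsy.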